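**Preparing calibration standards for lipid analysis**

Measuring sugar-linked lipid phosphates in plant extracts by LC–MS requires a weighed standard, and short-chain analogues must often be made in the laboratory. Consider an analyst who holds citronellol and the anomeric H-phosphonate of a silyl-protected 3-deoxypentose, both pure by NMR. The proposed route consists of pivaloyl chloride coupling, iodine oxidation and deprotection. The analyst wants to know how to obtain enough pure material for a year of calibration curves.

The supply of standard depends heavily on the solvent chosen for the first two reactions. Pyridine is customary, but it can displace the activated phosphorus group from such a reactive sugar, giving an N-glycosyl pyridinium salt as a major by-product. The more hindered 2,6-lutidine should replace it in both reactions.

For each 0.1 mmol of thoroughly dried salt, use 1–2.4 mL of dry lutidine and 4–5 equivalents of alcohol. Stir for ten minutes, then add 2.5–4.5 equivalents of pivaloyl chloride dropwise at room temperature. Coupling takes roughly 22 hours, with the endpoint judged by ³¹P NMR. Oxidise for one hour at 0 °C with 1.5 equivalents of iodine in 1 mL of 50:1 lutidine/water. Quench with buffered thiosulfate, extract with chloroform and chromatograph with 1% triethylamine in the eluent.

Size the batch for a yield between a quarter and somewhat under half, before deprotection. Experience is limited to one azidoarabinose, and the advantage over pyridine is unquantified. A small preliminary batch should therefore confirm a diester signal near −2 ppm and an anomeric proton still coupled to phosphorus.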